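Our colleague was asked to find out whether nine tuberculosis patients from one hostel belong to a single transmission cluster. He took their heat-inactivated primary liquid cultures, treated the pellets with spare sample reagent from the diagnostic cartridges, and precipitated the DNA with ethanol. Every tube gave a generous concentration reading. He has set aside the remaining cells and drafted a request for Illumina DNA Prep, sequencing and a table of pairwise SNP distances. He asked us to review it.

That cartridge reagent is Xpert buffer, whose extracts can fail library preparation despite high yields, leaving no genomes to compare. He should test them with a roughly 600 bp mycobacterial PCR and expect to re-extract. For the remaining cells, he can pilot GenoLyse, followed by ethanol precipitation and an equal volume of AMPure XP beads. Although its alkali denatures DNA, it can sequence comparably to CTAB, so each reagent must be judged by performance. Evidence is sparse, and a PCR band guarantees nothing. He should confirm library quality, mapping and depth for every patient before calculating distances.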